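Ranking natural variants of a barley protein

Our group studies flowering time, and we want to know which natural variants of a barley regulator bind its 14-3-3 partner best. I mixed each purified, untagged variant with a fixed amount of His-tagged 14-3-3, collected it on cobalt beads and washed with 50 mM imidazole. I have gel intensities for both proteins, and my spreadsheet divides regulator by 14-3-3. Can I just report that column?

Best answer: Check the denominator first. A bound partner can sometimes keep His-tagged protein on the beads through imidazole washes, so dividing by that band can flatten real differences between variants. Convert bands to pmol against each protein's same-gel standards, subtract each variant's recovery on beads lacking 14-3-3, and divide by the corresponding value for your reference variant at the same dose. Plot recovered 14-3-3 separately, including a sample without regulator. How often this effect occurs is unknown, so use a per-lane ratio only if replicates show that recovery matches that control throughout.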